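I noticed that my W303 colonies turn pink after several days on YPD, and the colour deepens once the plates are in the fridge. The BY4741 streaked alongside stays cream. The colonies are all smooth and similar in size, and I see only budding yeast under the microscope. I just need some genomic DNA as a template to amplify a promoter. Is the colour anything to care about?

No, the colour is normal for W303, so go ahead with your prep. The strain carries the ade2-1 mutation, and as the adenine in YPD runs low, a pathway intermediate accumulates and forms a red pigment that deepens with storage. BY4741 has a working ADE2 gene and stays cream. The pigment won't affect your PCR, and adding about 40 mg/L adenine to the medium will reduce it if you prefer.

For a quick template, suspend a colony in 100 µL of 200 mM lithium acetate with 1% SDS, heat at 70 °C for five minutes and add 300 µL of ethanol. Spin, wash with 70% ethanol, dry briefly and resuspend in 100 µL of water. Spin out the debris and use 1 µL per reaction.

W303 differs from the S288C reference in places, so if you want the promoter to match the database sequence, use the BY4741.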